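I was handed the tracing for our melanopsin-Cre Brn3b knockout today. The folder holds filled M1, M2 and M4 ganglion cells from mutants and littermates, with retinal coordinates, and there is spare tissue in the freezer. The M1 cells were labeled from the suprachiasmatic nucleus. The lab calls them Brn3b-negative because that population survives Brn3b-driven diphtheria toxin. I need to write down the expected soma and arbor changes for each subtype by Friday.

I nearly wrote "unchanged" for M1, but survival only tells me that any toxin made was insufficient to kill. These cells could still use a little Brn3b. I'll run fluorescent in situ hybridization on back-labeled controls, taking mean intensity minus background and checking specificity in mutants. Size falls with Brn3b from M4 through M2 to M1, so if there is signal, I predict smaller somas and arbors in all three, with M1 dropping below its usual size. I'll compare matched coordinates and trace a pilot batch, since the ranking only suggests direction.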